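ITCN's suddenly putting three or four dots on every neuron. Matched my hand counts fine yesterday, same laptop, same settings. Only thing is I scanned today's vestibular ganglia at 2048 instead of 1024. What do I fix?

Double the Width and Minimum Distance in ITCN. Both are in pixels, so scanning the same field at 2048 makes every neuron twice as wide as the plug-in expects, and it finds several peaks inside each one. For example, a width of 20 and distance of 10 should become 40 and 20.

Before running the batch, check a few things:

- Confirm the pixel size in Image > Properties for both days. Today's should be half of yesterday's. If the zoom also changed, multiply your old settings by the old pixel size divided by the new one.
- Leave Threshold alone at first, and adjust it only if dim cells are missed or background gets marked after rescaling.
- Compare two or three images with hand counts and look at the dots. If large neurons still get two, raise Minimum Distance slightly, stopping before touching neighbours merge.

Alternatively, downsample copies to 1024 using Image > Adjust > Size with averaging ticked, and use yesterday's settings. I'd choose this if both days belong to one experiment, because it keeps your validated settings and ITCN runs much faster on smaller images. Give those a quick hand check too, since averaging changes the noise.

For future scans, write down the width and spacing in micrometres so you can convert them for any resolution.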